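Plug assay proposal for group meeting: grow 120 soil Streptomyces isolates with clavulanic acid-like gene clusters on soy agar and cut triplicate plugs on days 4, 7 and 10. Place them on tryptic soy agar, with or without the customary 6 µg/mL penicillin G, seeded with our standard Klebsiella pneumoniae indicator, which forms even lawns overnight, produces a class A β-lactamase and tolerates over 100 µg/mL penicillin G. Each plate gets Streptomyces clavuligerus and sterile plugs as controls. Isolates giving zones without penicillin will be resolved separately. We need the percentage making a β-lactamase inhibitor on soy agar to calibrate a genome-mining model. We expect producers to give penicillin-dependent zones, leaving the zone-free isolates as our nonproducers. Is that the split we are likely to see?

For a missing zone to mean a nonproducer, I need inhibitor to be present when the plug is cut, to reach the lawn, and to leave the indicator sensitive to the penicillin in the plate.

Three sampling days in triplicate give reasonable cover against transient production and decay. Silent clusters aren't an error, since the target is production on soy agar. Clavulanate-like molecules should diffuse readily, the lawns are even, and penicillin-free plates identify ordinary antibiotics. A class A enzyme is also a suitable target.

That leaves the dose, whose only stated justification is custom. Tolerating over 100 µg/mL tells me the indicator survives with its enzyme working. It doesn't tell me that 6 µg/mL stops it once the enzyme is inhibited. Penicillin G crosses the Klebsiella outer membrane poorly and is pumped out, and enteric bacteria with little β-lactamase activity can still need tens of µg/mL. An especially permeable strain could work at 6, but I have no such fact about this one. Even complete inhibition might therefore leave an intact lawn.

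Would the controls catch that? A blank S. clavuligerus plug would expose outright failure, but only once the screen was under way. If the dose were marginal, that strong producer could give a zone while weaker ones vanished, and the model would be calibrated on a falsely low percentage.

I therefore can't count on the proposed split, because the zone-free group may well contain real producers. Before growing the 120 isolates, I would titrate penicillin G from 6 to 100 µg/mL against a clavulanate dilution series, using this indicator on tryptic soy agar. I would then screen at the concentration that detects the least clavulanate while preserving an even lawn, and report zone-free isolates as below that detection limit.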